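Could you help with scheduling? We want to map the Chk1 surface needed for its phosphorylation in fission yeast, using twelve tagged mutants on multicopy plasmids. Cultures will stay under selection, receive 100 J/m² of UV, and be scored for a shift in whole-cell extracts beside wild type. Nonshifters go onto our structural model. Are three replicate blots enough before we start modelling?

Plasmid loss is the usual concern, but continuous selection covers that. Your timetable depends more on using one sensitivity, adequate for the best responder, to judge all the others. Responses below that limit vanish in every replicate. Bacterial memory switches offer a comparison: at the customary inducer dose they seem unable to record brief pulses, yet can do so at a higher one.

Your fixed setting is what a lane of crude extract can reveal. Proportionally less Chk1 shifts when it is multicopy, so a partly impaired mutant may look negative three times, and your map would mark its residue as essential.

Book a second stage before modelling, because an absent shift cannot show absent phosphorylation, whatever wild type does. For each nonshifter, grow enough for 10 mg of protein both with and without UV, immunoprecipitate, and blot for phospho-S345 and the tag. Spend your replicates there. Map a mutant as undetectable only if it stays blank despite wild-type recovery, with wild type responding and S345A and empty vector blank.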